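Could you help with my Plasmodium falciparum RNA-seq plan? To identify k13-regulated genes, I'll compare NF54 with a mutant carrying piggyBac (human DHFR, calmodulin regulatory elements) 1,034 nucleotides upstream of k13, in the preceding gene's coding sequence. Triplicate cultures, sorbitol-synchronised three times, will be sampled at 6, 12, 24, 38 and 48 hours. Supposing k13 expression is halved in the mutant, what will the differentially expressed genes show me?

The main issue is whether reduced k13 is the only thing separating your two lines, and here it isn't. The insertion lies within the preceding gene's coding sequence, so it probably truncates or inactivates that protein. The cassette also brings in calmodulin regulatory sequence, whose promoter can act in both directions and could change the level or timing of nearby transcription, including that of k13.

For the neighbour to be irrelevant, its disruption would have to have almost no transcriptional consequences, and nothing in this comparison establishes that. Its possible complete loss could matter as much as halving k13. Every mutant replicate and time point carries both changes, so triplicates and tight synchrony cannot separate them. Your reads will reveal abnormal transcripts around the insertion, but not which change caused effects elsewhere.

To make that attribution, restore k13 to wild-type levels in the mutant, using its own promoter at another site, and see which differences disappear. Alternatively, knock down k13 independently in NF54, for example with glmS and a glucosamine-treated control, and look for shared changes. Match samples by transcriptional age, since a small developmental delay shifts many genes.

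As it stands, your list will show the combined effects of the insertion: reduced k13, a disrupted neighbour and any cassette effects. Treat these genes as candidates, and call them k13-dependent only if they are rescued or independently reproduced.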